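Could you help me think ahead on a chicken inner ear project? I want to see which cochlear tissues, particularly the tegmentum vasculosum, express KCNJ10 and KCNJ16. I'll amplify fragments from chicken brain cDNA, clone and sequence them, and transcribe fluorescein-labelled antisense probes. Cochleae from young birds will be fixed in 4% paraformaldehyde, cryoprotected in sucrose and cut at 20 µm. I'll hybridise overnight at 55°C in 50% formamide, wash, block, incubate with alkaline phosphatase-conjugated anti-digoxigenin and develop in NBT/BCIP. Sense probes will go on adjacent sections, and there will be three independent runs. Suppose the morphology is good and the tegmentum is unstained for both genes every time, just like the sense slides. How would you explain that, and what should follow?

Before reading that as absent expression, I would ask whether these probes could have produced a signal anywhere. As written, they could not. They carry fluorescein, and the antibody recognises digoxigenin. Even if they hybridise perfectly, the antibody has nothing to bind, so the alkaline phosphatase washes away and no specific NBT/BCIP precipitate forms.

That predicts exactly the result you describe, with antisense slides resembling sense slides for both genes. It also predicts no specific staining in any other cochlear tissue. Three runs would simply repeat the mismatch, and good morphology says nothing about detection. Sense probes reveal background, but they cannot show that the method works. Likewise, sequencing confirms the identity of the inserts without testing the later steps.

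The simplest repair is to keep your probes and use alkaline phosphatase-conjugated anti-fluorescein. Alternatively, transcribe them again with digoxigenin-UTP and keep your antibody. Spotting a dilution series of each probe on a membrane and developing it with the chosen antibody will confirm the pairing within a day, before you use any cochleae.

In the corrected runs, include chicken brain sections as a positive tissue, since that is where your cDNA came from and glial KCNJ10 should be readily detectable. Kidney is a useful candidate for KCNJ16. Also run a probe for a transcript abundant in the tegmentum, such as the Na,K-ATPase alpha-1 subunit, to show that its RNA is preserved and accessible. If those controls stain and the tegmentum remains blank, you could report expression below the detection limit and check it by RT-PCR on dissected tissue.

The blank slides would therefore be explained by the mismatch between label and antibody, and would tell you nothing about either gene. Switch to anti-fluorescein and add the positive controls before you start.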